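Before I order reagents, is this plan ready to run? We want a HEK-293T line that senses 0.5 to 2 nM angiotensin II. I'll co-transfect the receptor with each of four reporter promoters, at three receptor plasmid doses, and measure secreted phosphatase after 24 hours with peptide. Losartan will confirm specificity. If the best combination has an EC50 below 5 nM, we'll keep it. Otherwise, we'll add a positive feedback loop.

Your pass mark is an absolute number, but you'd apply it to a temporary population in which gene copies range from few to very many per cell. Where parts are supplied so unequally, the concentration giving a half-maximal response can reflect that supply as much as the parts themselves.

This is probably why transient co-transfection can inflate this sensor's EC50 more than a hundredfold. The size isn't dependable, but a design that works below 1 nM could easily fail your 5 nM rule and acquire a needless feedback loop. Three plasmid doses are no safeguard, because each gives another uneven population.

Keep the transient experiment for choosing the promoter and checking specificity, but move the feedback decision until you have an EC50 from a pool with the receptor stably integrated. Preferably, put receptor and chosen reporter into separate Sleeping Beauty transposons with different markers. Treat 600,000 cells for 16 hours with 500 ng and 2,000 ng of these respectively, plus 250 ng transposase plasmid and 12 µg polyethyleneimine. Select for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin. Then titrate from 1 pM to 10 µM in triplicate, confirm both plateaus, and add the loop only if stable cells can't give graded signals clear of background across your range.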